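A fly physiologist would expect that the longer fat export from the gut is blocked, the more fat will accumulate. With an inducible block of the trafficking protein dynamin, however, larval guts are laden at six hours and have far fewer droplets at a day. Uptake may fail as well, though this is untested.

A microbiologist might likewise expect the brownest culture to hold the most pigment precursor. For pyomelanin, the precursor can peak as colour first shows and then nearly disappear, probably through oxidation. The chemistry of the two cases is unrelated, but in each a later process takes away what an earlier one built up.

Worked case

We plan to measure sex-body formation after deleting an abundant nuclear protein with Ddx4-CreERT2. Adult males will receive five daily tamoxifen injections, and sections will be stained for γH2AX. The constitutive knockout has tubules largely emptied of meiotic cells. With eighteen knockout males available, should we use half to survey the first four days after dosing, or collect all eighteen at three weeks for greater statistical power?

The second design assumes that an induced change only grows. Where removal follows production, the change instead rises and falls, and extra replicates merely measure the remnant more precisely. Here protein loss creates deficient spermatocytes, as the export block creates droplets, and death can remove them, as pigment formation probably consumes precursor. At three weeks, escapers with normal sex bodies could dominate, understating the defect.

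The survey is the better choice. Even an abundant protein can leave spermatocytes within days without any division, and the depleted population may collapse soon afterwards. No colour change announces this window, so examine three knockouts each on days 0, 2 and 4, with tamoxifen-treated controls. Count SYCP3- and H1t-positive pachytene cells per tubule and score protein loss. Collect the remaining males on the earliest day combining mostly negative cells with near-control counts, without holding out for complete depletion.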